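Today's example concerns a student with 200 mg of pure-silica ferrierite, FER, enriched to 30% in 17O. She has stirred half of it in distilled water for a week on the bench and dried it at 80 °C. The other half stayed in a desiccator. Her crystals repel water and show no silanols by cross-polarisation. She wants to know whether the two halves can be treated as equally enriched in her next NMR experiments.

Most of us would first overlay the diffraction patterns and 29Si spectra, see no change and declare the halves equivalent. But those measurements report on structure, and swapping one oxygen isotope for another leaves the structure practically the same.

You may object that filling these pores takes high pressure. It does, but exchange needs only a little water, probably clustered at defects. Silicon–oxygen bonds open and close again within hours at room temperature, even when silanols are undetectable.

So begin with an estimate. Define the exchanged fraction as f = (x − x0)/(xw − x0), where x0 and x are the framework isotope fractions before and after, and xw is that of the excess water. A week of stirring replaces roughly a tenth to a half of the oxygen, depending on the framework, with FER at the low end. These guides rest on few preparations and on uptake rather than loss. Do not scale them linearly with time, because exchange can level off within about a week.

Next, predict the consequence. Ordinary water leaves about 1 − f of the signal, so her 30% becomes roughly 27%. Matching her signal-to-noise takes 1/(1 − f)² times the scans, or about a quarter more.

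Then decide on handling. She should keep the halves separate, leave the untouched one dry and use unlabelled FER for further aqueous work. If labelled powder must get wet, she should first test a little with the same duration, agitation and drying.

Finally, measure. She weighs the dry powders, records short-flip-angle 17O MAS spectra under matching conditions and compares intensities per milligram, using the untouched half as her known standard. The uncertainty is several percentage points, so a small loss may be hard to resolve. Triple-quantum MAS, which excludes mobile water, confirms that the label is in the framework. Now diffraction and 29Si NMR can do their proper job of checking for damage.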